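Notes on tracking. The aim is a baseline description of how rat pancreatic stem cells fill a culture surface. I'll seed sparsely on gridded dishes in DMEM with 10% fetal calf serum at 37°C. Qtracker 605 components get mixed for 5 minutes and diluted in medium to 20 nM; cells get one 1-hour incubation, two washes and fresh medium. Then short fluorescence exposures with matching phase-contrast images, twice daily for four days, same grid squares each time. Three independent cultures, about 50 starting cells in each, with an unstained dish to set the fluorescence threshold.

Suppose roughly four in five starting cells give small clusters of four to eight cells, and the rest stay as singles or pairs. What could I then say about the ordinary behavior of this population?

From the cell's side, this is a fairly gentle four days. It spends an hour in medium taking peptide-coated dots into vesicles, gets washed twice, and then sits in serum with about eight brief imaging trips. The main question is whether that cargo slows division. The cores contain cadmium, but they are enclosed in a zinc sulfide shell and polymer coat, and the load is diluted at every division. Your 20 nM is near the upper end of ordinary use, but it is a single pulse with little illumination afterwards. To change the broad picture, it would have to cost cells a whole division or arrest a sizeable fraction, which is unlikely at this exposure. You can also compare cluster sizes by phase contrast in your unstained dish.

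Daughters inherit dots unevenly, so a dim cell could drop out of the fluorescence count. Over two or three divisions, though, the average signal falls only four- to eightfold, and your matching phase images will reveal dim cells. Sparse seeding and repeated visits should keep most families distinguishable.

You could reasonably say that, under these sparse conditions in 10% serum, about 80% of the cells proliferate and begin filling the surface as small local clusters. They complete two to three divisions in four days, giving a rough doubling time of 32 to 48 hours, including any initial lag. The remainder show at most one net doubling, which does not by itself establish senescence or differentiation. I would accept that as the population's ordinary baseline.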